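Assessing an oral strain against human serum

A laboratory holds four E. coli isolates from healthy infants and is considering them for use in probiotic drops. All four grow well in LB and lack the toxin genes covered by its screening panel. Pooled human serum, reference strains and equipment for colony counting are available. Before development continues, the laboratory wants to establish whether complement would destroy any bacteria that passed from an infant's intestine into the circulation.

The most consequential choice is how the bacteria are grown before they encounter serum. An isolate that is killed after growth in LB may multiply many times over after growth in glucose minimal medium. Testing LB cultures alone can therefore give false reassurance, however reproducible the counts.

First, wash the starter cultures and dilute each 1:100 into both LB and minimal medium, consisting of M9 salts, 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Leave out iron, yeast extract and casamino acids, supplying only what a strain requires. Treat sensitive and resistant controls identically, and verify their behavior in both media. Rich broth with bile or without oxygen should not be assumed to be a substitute.

Second, incubate at 37°C for 16–24 hours, using growth curves to match phase. Wash twice in PBS and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium, calibrating optical density for each strain and medium. Allow no recovery in broth.

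Third, where feasible, colonize germ-free mice with a single isolate for five days. Suspend fresh feces, remove debris by slow centrifugation and wash the bacteria. Use them directly, since culturing may erase their gut-adapted state. This step takes priority when the media disagree.

Fourth, add one part cells to nine parts normal or heat-inactivated serum from one pool, and count colonies at zero, one and three hours. Repeat on separate days.

Finally, calculate F = CFU(t)/CFU(0) without an upper cap. Values below, near and above one indicate killing, persistence and replication, respectively. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum). Report every condition and judge each isolate on its highest survival in normal serum.

Fecal cells tend to resemble minimal-medium cultures, but the evidence is limited to a few strains in mice without other microbiota, and the mechanism is unsettled. Growth in serum signals a hazard without proving gut escape or disease.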